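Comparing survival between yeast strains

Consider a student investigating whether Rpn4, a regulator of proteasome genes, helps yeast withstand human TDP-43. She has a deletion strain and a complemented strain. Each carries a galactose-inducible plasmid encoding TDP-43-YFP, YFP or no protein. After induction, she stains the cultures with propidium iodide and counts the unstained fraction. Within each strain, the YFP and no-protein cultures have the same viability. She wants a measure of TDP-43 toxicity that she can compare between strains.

The customary ratio to the fluorescent protein is appropriate. For each strain and independent transformant, calculate relative survival as the viable fraction with TDP-43-YFP divided by the viable fraction with YFP. Then compare the strains, giving the difference and its uncertainty. Lower relative survival in the deletion strain indicates that Rpn4 is protective.

This calculation fails when a strain with impaired protein disposal cannot tolerate the control protein. If YFP were to halve survival in the deletion strain alone, that strain's ratio would be twice its survival relative to a non-expressing culture, and complementation might appear to achieve nothing. Every construct would then have to be reported against the strain's own non-expressing baseline.

The student's cultures exclude that possibility. Making YFP costs no viability in either strain, and this was established in the same derivatives and under the same induction as the test. Either denominator would give the same answer, so she can proceed with YFP. Her conclusion concerns the toxicity of TDP-43 expression as a whole, since the design does not compare variants of the protein.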